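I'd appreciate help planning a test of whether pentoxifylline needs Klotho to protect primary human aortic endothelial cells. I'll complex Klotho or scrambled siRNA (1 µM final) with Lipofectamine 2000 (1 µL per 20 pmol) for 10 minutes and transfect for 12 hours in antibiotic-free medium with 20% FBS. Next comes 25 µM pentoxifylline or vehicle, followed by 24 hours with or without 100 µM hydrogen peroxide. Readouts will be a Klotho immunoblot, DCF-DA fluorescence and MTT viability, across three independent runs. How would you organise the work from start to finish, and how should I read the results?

Let's start with what goes into one millilitre. At 1 µM we have 1,000 pmol of siRNA, which at your ratio brings 50 µL of Lipofectamine 2000. That ratio is meant for tens of nanomolar siRNA in robust cell lines, giving roughly 2 µL of reagent per millilitre. We would be applying about 25 times that, for 12 hours, to primary endothelial cells that are particularly sensitive to cationic lipid. Serum is unlikely to offset such an excess.

Could the scrambled control rescue the comparison? It would share the damage, but if both groups are dying before peroxide arrives, we have little protection left to measure. We should expect detachment, low MTT and unreliable DCF signals, with off-target RNA effects in the survivors. Pentoxifylline could then appear ineffective regardless of Klotho.

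So we fix the transfection first. We try 10 to 50 nM siRNA with roughly 1 to 3 µL reagent per millilitre for four to six hours, seeking at least 70% knockdown at 48 to 72 hours and viability near untreated cells, with a reagent-only control alongside. Next we confirm that peroxide causes partial injury and pentoxifylline protects scrambled cells. Then we run all eight combinations three times, blotting in parallel and normalising DCF to live cell number. If pentoxifylline lowers DCF and restores MTT in scrambled cells but does significantly less after knockdown, ideally with two siRNAs, Klotho contributes. Equal protection argues against a requirement, while no protection in scrambled cells leaves the question untested.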